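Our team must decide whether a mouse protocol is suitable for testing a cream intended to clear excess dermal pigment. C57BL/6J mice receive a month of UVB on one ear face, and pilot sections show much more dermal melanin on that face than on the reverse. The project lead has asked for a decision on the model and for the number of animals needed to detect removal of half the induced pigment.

Both decisions depend on the true excess, which the pilot cannot supply. The reverse dermis can fall below normal under this treatment, leaving the ear's dermal total little changed. With equal baselines and a constant total, the difference between faces doubles the gain. Planning around that doubled effect would enroll roughly a quarter of the animals needed.

We will first run irradiated and matched sham groups with shared staining and thresholds. Dermal melanin area per millimeter of ear will be averaged per mouse. From exposed and reverse means E and S, and sham equivalents E0 and S0, we will estimate E/E0, S/S0 and (E + S)/(E0 + S0), with confidence intervals. This also checks the reverse-face loss, for which evidence remains limited.

The protocol will qualify as a model of net dermal accumulation only if the sum rises. If only the exposed face rises, we will describe a local excess. Sample size will use (E − E0)/2 as the target effect, together with between-mouse variability. The cream experiment will retain shams and assess both faces and their sum.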